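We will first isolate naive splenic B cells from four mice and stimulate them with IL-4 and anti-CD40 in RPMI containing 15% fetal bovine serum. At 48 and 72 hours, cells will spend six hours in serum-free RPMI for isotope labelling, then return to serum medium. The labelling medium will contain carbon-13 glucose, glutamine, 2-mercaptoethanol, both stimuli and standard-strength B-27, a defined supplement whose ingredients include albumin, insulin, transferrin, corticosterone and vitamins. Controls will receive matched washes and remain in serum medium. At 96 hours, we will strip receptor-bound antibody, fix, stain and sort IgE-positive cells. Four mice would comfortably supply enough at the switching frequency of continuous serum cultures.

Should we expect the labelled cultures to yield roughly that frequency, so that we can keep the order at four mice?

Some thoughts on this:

Taking serum away could slow the cells, and IgE switching is sensitive to that because it rises with successive divisions. However, the two pulses total only twelve of the 96 hours, and both stimuli remain, along with glucose, glutamine, 2-mercaptoethanol, albumin, insulin and transferrin. If cycling slowed by a quarter during labelling, we would lose three hours, about a third of a division. That might trim the frequency but should not transform it. Carbon-13 glucose is metabolized almost identically to ordinary glucose, so it adds no meaningful delay.

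B-27 does bring active ingredients of its own. Corticosterone can kill resting B cells, and standard strength supplies some tens of nanomolar, enough to engage part of the receptor pool. But that is a physiological level for a mouse, and our cells first meet it after two days of IL-4 and CD40 signalling, both strong survival signals. Glucocorticoids also do not generally oppose IL-4-driven IgE switching, so two short exposures are unlikely to cost us much.

Vitamin A deserves a look because retinoic acid can restrain IgE switching, and a signal could outlast the pulse. The supplement supplies retinyl acetate, though, which must be hydrolysed to retinol and then oxidized twice. A little will probably be converted, but 15% serum already supplies retinol at a broadly comparable, submicromolar level throughout the reference cultures. Our expected frequency therefore already includes exposure to this precursor. Carryover should be small too, since a medium change dilutes the residual supplement many times over.

Finally, the washes remove secreted factors and lose a few cells, but the controls share that handling, and the signals driving switching are ones we supply. The cultures also have eighteen hours back in serum before harvest.

Yes, we can reasonably expect roughly the switching frequency of continuous serum cultures. Any dip is likely to fit within the comfortable margin we already have, so we should keep the order at four mice and go ahead as planned.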